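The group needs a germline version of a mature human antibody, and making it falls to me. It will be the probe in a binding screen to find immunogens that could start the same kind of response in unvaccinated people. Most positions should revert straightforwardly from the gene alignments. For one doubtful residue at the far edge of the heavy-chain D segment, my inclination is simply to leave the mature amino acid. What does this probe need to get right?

It has to resemble other people's precursors. Their usual residue could be neither the mature nor the D-encoded one, as in loops like the HIV antibody PG9's, so mine needs checking. I'll query several unexposed repertoires with the reverted D-to-end pattern at my CDR3 length, leaving that spot blank and tallying clonotypes once per donor. The consistent front-runner goes into the probe, a practical choice that isn't proven to find better immunogens. Because a hit could bind this probe yet miss real precursors, I'll require binding to a diverse natural set too.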